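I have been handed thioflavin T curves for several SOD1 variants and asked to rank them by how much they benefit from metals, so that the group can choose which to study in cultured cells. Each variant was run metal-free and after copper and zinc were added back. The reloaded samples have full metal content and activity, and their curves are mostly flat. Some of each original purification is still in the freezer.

A quick ranking could score chemical damage as protection and send the wrong variants forward. Copper can irreversibly oxidize free cysteines without lowering metal content or activity, and reloaded SOD1 can stay flat where cell-metalated SOD1 aggregates.

That makes the freezer stocks my key control. I will measure their metals, then label original, apo and reloaded samples at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours). Fewer upward shifts on SDS-PAGE than in the original mean lost thiols. I would follow that up by seeking intact masses at +32 or +48 Da and relabeling after reduction and reductant removal.

Next I will shake everything with a Teflon bead at 37 °C in 0.1 M TCEP at pH 7, including reloaded protein that I have stripped again. I can trust a reloaded sample only if its thiols remain and stripping restores aggregation. Failing that, I will rank on original versus apo, listing occupancies. I won't claim that oxidation causes the block, since that link is correlational.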